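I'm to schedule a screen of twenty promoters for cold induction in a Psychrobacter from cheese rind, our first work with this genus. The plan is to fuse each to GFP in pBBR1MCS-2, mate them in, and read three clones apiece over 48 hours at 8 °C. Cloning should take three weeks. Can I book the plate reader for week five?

That date assumes that a backbone proven elsewhere will be inherited here. A cell can receive DNA without being able to duplicate it, and then no resistant colony forms. With twenty fusions on one backbone, I would lose all the cloning and the booking together.

Broad host range notwithstanding, pBBR1MCS-2 doesn't establish in every Psychrobacter. Replication is the likely obstacle, as a module from a native plasmid can get it working. Some workers succeed with the plain vector, so only our strain can tell me.

I'll put a pilot first, mating the empty native-replicon shuttle pPS-BR and empty pBBR1MCS-2 side by side. I'll confirm intact plasmid in purified transconjugants and measure retention over 48 unselected hours at 8 °C. Once a backbone passes, I'll start the fusions and book the reader for five weeks later.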